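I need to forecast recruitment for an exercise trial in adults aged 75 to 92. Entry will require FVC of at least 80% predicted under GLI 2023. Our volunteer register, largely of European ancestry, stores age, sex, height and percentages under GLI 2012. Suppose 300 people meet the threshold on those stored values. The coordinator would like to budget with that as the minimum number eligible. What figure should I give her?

Calling 300 a minimum assumes that nobody's percentage falls. Some will fall. GLI 2023 predicts a gentler late-life FVC decline, and at average height it tops all the GLI 2012 groups from around 78 in women and 91 in men, sooner in taller people. An older woman sitting just above 80% could drop out, while a man in his seventies could become eligible.

The effect on classification is untested, so I can't borrow a correction for the count. I need both predictions for each volunteer's age, sex and height, including those now below the threshold. After checking that my curves cross near 78 for a 163 cm woman, I'll multiply each stored percentage by old prediction / new prediction and apply the cutoff again.

I'll also count under GLI 2012 Other. This average of the four groups keeps the 2012 ageing curve without assigning ancestry, and shows how much the forecast depends on the reference. The coordinator gets the recalculated GLI 2023 count for her budget, with the Other count beside it.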